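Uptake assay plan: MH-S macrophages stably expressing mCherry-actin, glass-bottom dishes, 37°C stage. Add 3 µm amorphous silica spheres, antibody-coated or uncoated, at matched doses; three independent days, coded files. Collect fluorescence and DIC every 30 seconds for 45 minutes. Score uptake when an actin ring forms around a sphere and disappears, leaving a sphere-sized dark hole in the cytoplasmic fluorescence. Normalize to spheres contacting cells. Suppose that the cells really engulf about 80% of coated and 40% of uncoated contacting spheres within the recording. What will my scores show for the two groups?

The scores should come out near 80% for coated spheres and 40% for uncoated ones. Actin assembles around a sphere during engulfment and clears after closure, typically over a few minutes, so 30-second frames should catch most events several times.

Could a sphere that is still outside pass the same test? A cup can form and retract, and a sphere pressed into the cell surface can displace some fluorescence. To distort the comparison, though, such failures would have to be common and leave a full sphere-sized hole after the ring had gone. An aborted cup generally leaves the sphere perched on the surface or releases it, and the cytoplasm fills back in. A stalled cup tends to keep its actin. Neither usually completes the scoring sequence, and DIC helps by showing whether the sphere then travels inward with the cytoplasm.

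Occasional miscalls, or events unfinished at the last frame, might shift either score by a few points. The straightforward reading holds: roughly 80% versus 40%, about twofold greater uptake with antibody.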